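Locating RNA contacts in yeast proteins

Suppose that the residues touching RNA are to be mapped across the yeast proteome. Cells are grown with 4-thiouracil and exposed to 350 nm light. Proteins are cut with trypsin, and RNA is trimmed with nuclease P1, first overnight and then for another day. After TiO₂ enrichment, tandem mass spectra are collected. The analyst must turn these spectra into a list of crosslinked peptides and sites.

Enter two adduct masses in the search: +385.9916 Da and +306.0253 Da. The lighter is 4-thio-UMP − H₂S, the natural choice because P1 produces 5′-monophosphates. Under these conditions, however, the heavier form, with an additional HPO₃, is identified most often. Although TiO₂ also captures phosphopeptides, the additional phosphate lies chiefly on the nucleotide. Its origin remains unexplained. TiO₂ may prefer species with two phosphates, so the ranking needs checking afresh in other protocols.

Next, permit two missed trypsin cleavages, since most crosslinked peptides contain one or two.

Begin fragment matching with cleavable adducts, allowing remnants such as +94.0167, +226.0590 and +306.0253 Da. Try several remnant lists and select the one yielding the most matches at a 1% false discovery rate (FDR). Cleavable searching has not been shown to be superior, so compare its count with that of a non-cleavable search at the same threshold.

The net benefit of the heavier adduct must likewise be measured. Search with and without it at 1% FDR, and examine the fragment coverage of any matches gained.

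To test for misassigned phosphopeptides, divide a sample before TiO₂ enrichment. Incubate one portion with 800 units of lambda protein phosphatase for 1 hour at 30°C and pH 8.0, in 2 mM MnCl₂, 2 mM DTT and 1 mM EDTA. Mock-treat the other. Expect roughly tenfold fewer ordinary phosphopeptide identifications, with the two-phosphate adduct still leading. This takes an additional run and supports the class of adduct without verifying each site.

Finally, read the spectra. Where fragments place the extra phosphate on a serine, threonine or tyrosine other than the crosslinked residue, report a crosslinked phosphopeptide. Where placement is ambiguous, wait for the phosphatase control. Remove +385.9916 Da for a dataset in which it contributes no convincing matches. Otherwise, retain it in even the shortest modification list.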